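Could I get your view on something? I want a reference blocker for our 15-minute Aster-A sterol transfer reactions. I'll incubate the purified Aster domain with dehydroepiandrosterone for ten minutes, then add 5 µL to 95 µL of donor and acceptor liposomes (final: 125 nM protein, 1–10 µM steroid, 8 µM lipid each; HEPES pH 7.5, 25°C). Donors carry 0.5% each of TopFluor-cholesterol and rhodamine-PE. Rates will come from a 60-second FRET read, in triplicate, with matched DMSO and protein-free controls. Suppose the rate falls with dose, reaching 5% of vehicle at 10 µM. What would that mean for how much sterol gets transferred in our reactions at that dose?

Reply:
It depends on whether the first minute represents the other fourteen. An optical or solvent artefact seems unlikely, since dehydroepiandrosterone doesn't absorb at these wavelengths and your DMSO is matched. Having as much steroid as lipid looks worrying, but at such low lipid concentrations most of this fairly polar steroid should remain in water, and your protein-free controls would reveal direct effects on the signal.

The order of addition matters more. To reach 10 µM after a twentyfold dilution, you preincubate 2.5 µM protein with 200 µM steroid, without any competing sterol. The pocket could be nearly full under those conditions, yet much less occupied once it settles at 10 µM among liposomes. If the steroid leaves within seconds, your read already reflects the final concentration. If it takes a minute or more, as is plausible for a buried ligand, you are partly measuring inhibition inherited from the premix, and transfer will accelerate afterwards. Lacking cholesterol's side chain, this steroid may well bind too weakly to maintain the block. A smooth dose response can't distinguish these cases, because premix and final concentrations rise together.

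Even sustained inhibition wouldn't mean 5% as much product. You have only 40 nM labelled sterol against 125 nM protein, so the vehicle reaction may level off early while the inhibited one keeps catching up. Fifteen minutes at 5% speed accomplishes roughly what vehicle does in 45 seconds. If the vehicle half-time were 30 seconds, for example, that would be about 65% of the full transfer. With a five-minute half-time, it would be about 10%.

I would read your result as strong initial inhibition only, with a real risk that much or most of the transfer still occurs by fifteen minutes. I'm confident the endpoint will exceed 5% of vehicle, though unsure by how much. Before adopting this blocker, follow the 10 µM, vehicle and protein-free reactions for the full fifteen minutes and judge it on the amount transferred.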